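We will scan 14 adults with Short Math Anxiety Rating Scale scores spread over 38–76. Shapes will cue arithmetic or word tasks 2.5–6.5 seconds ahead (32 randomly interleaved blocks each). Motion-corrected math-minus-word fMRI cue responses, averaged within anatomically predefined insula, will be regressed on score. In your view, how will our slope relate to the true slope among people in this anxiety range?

The BOLD response lags neural activity by several seconds, so cue and task responses overlap. Varying the delay from 2.5 to 6.5 seconds allows separate regressors to distinguish them, while random interleaving keeps drift and fatigue from favouring either task. Averaging 32 blocks per condition gives each person a noisy but usable math-minus-word estimate. Because the insula is defined anatomically, no voxels are chosen for their relation to anxiety, and there is no selection to inflate the slope.

Least-squares regression turns noise in those brain estimates into uncertainty in the slope, without pushing it in either direction. Questionnaire error does flatten a slope against underlying anxiety somewhat, but your slope is defined per point of measured score. Sampling only 38–76 is also appropriate, since that is the range you want to describe.

With 14 people, it is natural to ask whether one participant could dominate the fit. That is most likely when someone's score lies far from everyone else's, and yours are spread across the range. With roughly even spacing, an endpoint has a leverage of about 0.26, against an average of 0.14. An unusual brain response could still tilt this particular line, as a scatterplot would show, but nothing in the design favours an upward tilt over a downward one. It is part of ordinary sampling error.

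That error will be substantial. If the scores have a standard deviation of roughly 12, the slope's standard error will be about the residual standard deviation divided by 43, and the 95% interval will extend about 2.2 standard errors either side.

Your slope should therefore be an approximately unbiased, though imprecise, estimate of the true slope in this range, about as likely to fall above it as below. Report it with its confidence interval.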